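When does a loss of function identify its cause? Consider YAP, a gene regulator that uses one surface for two partners. Mutating that surface to exclude TEAD also impairs association with SRF, so a missing response can be pinned on the wrong partner.

Or consider a bacterial kinase whose tail is mutated to block phosphorylation. The change probably also breaks a contact between subunits, and the resulting fall in polysaccharide output misleadingly suggests that phosphate is needed. Each alteration has more than one victim.

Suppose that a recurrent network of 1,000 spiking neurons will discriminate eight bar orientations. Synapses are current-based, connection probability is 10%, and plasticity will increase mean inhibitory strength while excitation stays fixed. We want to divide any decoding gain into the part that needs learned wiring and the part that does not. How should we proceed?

Randomly reassigning the weights would repeat the mutants' fault. Wiring is the intended victim, while the unintended one is the fit between each cell's inhibition and its drive. Losing that probably destabilises activity, so even total failure would not show that the gain required learned wiring.

Both protein problems are solved by leaving the delicate part unmutated. Here we build a separate, never-trained network. Measure the final ratio of inhibitory to excitatory charge per spike. If it has tripled, draw weights from the initial distribution and triple the inhibitory ones. Confirm comparable firing statistics and retrain the readout. Whatever gain this control recovers, which can be nearly all, needs no learned wiring.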